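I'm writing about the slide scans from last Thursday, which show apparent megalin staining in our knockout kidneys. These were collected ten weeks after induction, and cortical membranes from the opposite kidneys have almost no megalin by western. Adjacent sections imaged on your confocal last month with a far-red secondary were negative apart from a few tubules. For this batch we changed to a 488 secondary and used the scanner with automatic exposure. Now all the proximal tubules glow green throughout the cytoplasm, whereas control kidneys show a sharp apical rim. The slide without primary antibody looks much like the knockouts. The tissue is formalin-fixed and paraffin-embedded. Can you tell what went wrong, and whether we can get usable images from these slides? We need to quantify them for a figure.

The green glow is almost certainly autofluorescence, amplified by automatic exposure. Proximal tubules in paraffin sections fluoresce strongly in the 488 channel, and the scanner lengthens exposure when there is no bright signal. Your no-primary slide, western and earlier confocal images all support a good knockout, as does the missing apical rim.

- For quantification, I'd stain adjacent sections with the far-red secondary that worked before. Process all animals together, including a no-primary control, and scan at one fixed exposure set just below saturation on a control kidney.
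- The existing slides may be usable if rescanned that way. Try one control, one knockout and the no-primary slide first, and continue if the control rim stands well above background. Faint residual megalin could still be missed.
- If sections are scarce, spectral imaging and unmixing may rescue them, using the no-primary slide as the autofluorescence reference.

Please don't quantify Thursday's scans, because their intensities aren't comparable. The exposure times in the metadata should confirm this.

For the figure, score the percentage of proximal tubules with apical megalin, blind to genotype and with each mouse as one replicate. Adding Lotus tetragonolobus lectin in a separate channel will identify proximal tubules that have lost megalin. The few positive tubules seen last month probably escaped recombination and belong in the count. Use identical display settings for every panel.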